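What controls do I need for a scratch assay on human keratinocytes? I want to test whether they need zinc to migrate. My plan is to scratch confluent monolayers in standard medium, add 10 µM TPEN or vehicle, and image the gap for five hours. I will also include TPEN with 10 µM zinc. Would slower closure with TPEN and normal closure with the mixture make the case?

The usual approach is to reverse TPEN with zinc and credit zinc, but that control also shuts down copper capture. In aerated, zinc-free buffer, TPEN removes nearly all Cu(I) from the strong ligand bathocuproine disulfonate in minutes. Oxygen drives the transfer by turning the bound copper into a far more stable Cu(II) complex. Equimolar zinc blocks it on that timescale, presumably because zinc comes off TPEN slowly.

In copper-loaded fibroblasts, your dose and timing remove roughly a third of the copper and two thirds of the manganese, as well as half the zinc. Unsupplemented keratinocytes may lose less copper. A few more wells cost little, so set it up this way.

1. Compare vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I), starting with each chelator at 10 µM for your five hours. This is the most useful change. PSP-2 is a membrane-permeant Cu(I) chelator that roughly halves copper in copper-loaded fibroblasts while sparing zinc, iron and manganese.
2. Keep your zinc mixture to ask whether slowed closure requires unoccupied TPEN.
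3. Measure viability in every group, because sick cells also close gaps slowly. Include the copper-loaded PSP-2, which might be harmful itself.
4. Measure copper, manganese and zinc in parallel wells by inductively coupled plasma mass spectrometry. It gives totals rather than mobile pools. Trust a negative PSP-2 result only after confirming that copper dropped.

If PSP-2 slows closure like TPEN and its loaded form is inactive and nontoxic, follow copper, though zinc could also contribute. If copper drops and migration continues, examine manganese and look for independent support, for example by knocking down a zinc transporter. With zinc reversal alone, report migration as probably metal-dependent and leave the metal unnamed.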